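Anaesthesia is meant to keep a mouse still while its retina is recorded. Urethane, however, also slows the spontaneous oscillation of a degenerating retina, and nobody knows how. The resulting signal looks especially clean. A preparation can thus improve a recording while changing the activity recorded.

**Exercise**

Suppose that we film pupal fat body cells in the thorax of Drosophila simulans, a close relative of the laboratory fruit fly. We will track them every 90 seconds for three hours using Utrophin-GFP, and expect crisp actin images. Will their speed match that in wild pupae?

**Solution**

Here too, the means of observation touches the living process in every animal, and may reset it. The reporter corresponds to urethane, and crisp images to the clean signal. Speed will probably read low, making the species seem naturally slow.

That direction comes from D. melanogaster with Lsp2-Gal4, where Utrophin-GFP slows these cells, probably by stabilising actin. GMA-GFP also changes their speed, although it has been used there before and lacks those visible defects, so appearance and precedent are insufficient. LifeAct-GFP produces no significant change.

Start with LifeAct-GFP, but test it in the new species. Compare nuclear mCherry speeds with and without it in about 20 pupae each, and require little bias as well as normal actin waves.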